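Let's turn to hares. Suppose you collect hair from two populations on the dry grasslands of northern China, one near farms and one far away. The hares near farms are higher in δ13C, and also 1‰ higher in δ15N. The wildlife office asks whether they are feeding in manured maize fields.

Before blaming them, consider the weeds. Wild C4 herbs there can carry δ15N some 2.3‰ above their C3 neighbours, about 1–5‰ depending on the plant. So estimate C4 intake from carbon, multiply the difference between populations by that offset, and take it off the nitrogen gap. If intake differs by forty percentage points, weeds predict about 0.9‰. Almost nothing remains for manure to explain, though crop raiding is still possible. This pattern doesn't turn up everywhere, so test it on both plant types growing together on unmanured ground.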